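When you use scavengers to identify which reactive species damage cellular DNA, a scavenger that protects naked DNA can itself cause damage in cells. At about 0.1 mM, the nitric oxide scavenger carboxy-PTIO protects plasmid almost completely from cold plasma. Yet applied from a 1 mM stock in distilled water to agarose-embedded human lymphocytes for 30 minutes at 37 °C, it alone gives about 60% visually scored comet damage, and plasma exposure leaves that score about the same. The usual comparison of exposed cells with and without scavenger then cannot tell you whether its target matters.

The scavenger looks like a poor protector because applying it produces the high score even without plasma. One possible explanation is that the damage needs cellular processes that naked DNA lacks. Another is that carboxy-PTIO harms only cells already stressed by distilled water. The plasmid and comet assays also differ in incubation, embedding, readout and possibly dose, so testing plasmid and cells side by side under matched conditions would settle whether the cells make the difference.

Whatever the mechanism, proceed as follows.

1. Test unexposed cells with buffer, vehicle and scavenger, plus a positive control. Match the cells, dose, embedding and incubation to your exposure experiment.
2. Compare raw damage first. If vehicle exceeds buffer, fix the vehicle. If scavenger exceeds vehicle, the reagent adds damage. Do not subtract a high baseline, because a high, flat curve would then look like complete protection.
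3. If the reagent adds damage, first try a lower concentration or shorter incubation. This may not yield a harmless, effective condition, so repeat the unexposed control. Also confirm that the new dose still protects plasmid, although that does not prove it works in cells.

Results differ between labs, and in some other cells and assays carboxy-PTIO adds no DNA damage or reduces it. Check it in your own system, and don't assume that the damage carries over to isotonic medium, other doses or other cell types.

The usual comparison remains right for any scavenger, including carboxy-PTIO, whose unexposed control is clean in the same cells, dose and assay. It also works for carboxy-PTIO added to plasmid just before exposure, provided that conclusions stay limited to naked DNA.

Let the unexposed, scavenger-only control decide. If it is clean, interpret protection as usual. If it is high or missing, report the targeted species' role in cells as undetermined.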